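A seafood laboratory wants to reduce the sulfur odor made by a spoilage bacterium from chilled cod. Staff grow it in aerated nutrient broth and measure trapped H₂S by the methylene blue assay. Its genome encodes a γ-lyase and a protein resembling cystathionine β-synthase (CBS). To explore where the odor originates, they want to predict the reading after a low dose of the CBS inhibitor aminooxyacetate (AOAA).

The trap collects only sulfide that cells leave unused, so release equals production minus consumption: R = P − C.

If AOAA removes fractions a of production and b of consumption, release changes by bC − aP. Predicting a drop overlooks bC.

Bacterial CBS lookalikes are often CysK, which consumes sulfide using pyridoxal phosphate, the cofactor AOAA attacks. If the lyase keeps working, a is small and release should rise. Rich broth does not guarantee that C is negligible.

This mechanism is inferred from one species, so check the annotation and test whether deleting cysK also raises release.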